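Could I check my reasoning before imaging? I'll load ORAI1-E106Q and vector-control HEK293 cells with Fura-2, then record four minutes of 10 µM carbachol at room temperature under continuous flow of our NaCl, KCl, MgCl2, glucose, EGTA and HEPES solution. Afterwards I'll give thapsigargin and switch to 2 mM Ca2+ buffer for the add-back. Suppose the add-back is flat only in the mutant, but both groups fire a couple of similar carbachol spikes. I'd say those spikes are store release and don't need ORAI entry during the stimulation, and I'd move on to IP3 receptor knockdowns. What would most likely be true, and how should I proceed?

Your stimulation solution contains EGTA and no added calcium, so neither group has appreciable calcium entry while carbachol is present. Continuous flow also carries away calcium that the cells extrude. Provided the bath has exchanged before the agonist arrives, the solution itself establishes that the spikes come from stores, and the mutant's similarity to vector is what I would expect.

Could ORAI still be doing something in the vector cells? These channels conduct sodium when all divalent ions are removed, but you include magnesium, which EGTA leaves largely free and which suppresses that current at ordinary bath concentrations. Could chronic E106Q expression have left the stores underfilled? It might, but similar spikes would show that enough calcium remains for the response you are describing.

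The add-back then asks whether the mutant works. Thapsigargin should empty the stores in both groups regardless of what carbachol released, so a rise in vector cells and a flat mutant trace would indicate effective block of store-operated entry. The earlier spikes in those same mutant cells argue against dead cells or failed dye loading.

A couple of spikes is also plausible biologically. HEK293 cells have muscarinic receptors coupled to IP3 production, and they can recapture and release stored calcium for a few cycles before running down. Sustained oscillations in calcium-containing medium could still depend on ORAI, but your claim concerns only these early spikes during this stimulation.

With that outcome, I would be quite confident that your reading is right: the spikes are store release, most likely through IP3 receptors, and need no concurrent ORAI calcium entry. Image as planned and move on to the knockdowns.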